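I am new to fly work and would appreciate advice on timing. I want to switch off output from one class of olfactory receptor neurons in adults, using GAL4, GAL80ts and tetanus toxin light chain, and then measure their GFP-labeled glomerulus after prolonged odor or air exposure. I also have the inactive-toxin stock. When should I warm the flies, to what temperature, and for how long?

Warm them late, mildly and briefly, because warming sets the toxin dose. Prolonged induction at 30°C can injure axons, particularly in young adults, and injury may imitate a silencing effect or conceal growth. An inactive toxin produces neither effect and cannot separate them.

Maintain both stocks at 17°C through development and the first eight or so adult days. Follow with about four days at 27.5°C, applying odor or air throughout, and dissect at around twelve days old.

This recipe derives from one neuron class and does not guarantee healthy axons, so test a few variations with your driver. Before measuring size, examine blinded images for beading, breaks and missing axons. Respond to damage with older flies, less heat or fewer warm days. Use the mildest version that still blocks transmission, as judged by projection neuron odor responses.

Assess odor effects after dividing by each genotype's median air volume, and assess silencing alone on raw volumes. Bear in mind that the toxin can also block peptide release, and that you will miss plasticity unique to newly emerged flies.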